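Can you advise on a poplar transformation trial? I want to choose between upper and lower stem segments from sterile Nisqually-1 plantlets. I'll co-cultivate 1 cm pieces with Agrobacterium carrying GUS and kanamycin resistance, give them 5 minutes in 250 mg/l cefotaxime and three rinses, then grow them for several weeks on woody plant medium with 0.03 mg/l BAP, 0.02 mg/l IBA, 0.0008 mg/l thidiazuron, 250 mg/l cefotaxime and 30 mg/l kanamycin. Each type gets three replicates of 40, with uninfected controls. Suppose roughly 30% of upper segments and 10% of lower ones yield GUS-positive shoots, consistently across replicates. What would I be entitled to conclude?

Co-cultivation followed by antibiotic selection was developed on readily regenerating material such as tobacco leaf discs. It relies on wounded cells being accessible to Agrobacterium and able to form shoots on the antibiotics. Young, sterile poplar stems generally meet those conditions.

Cefotaxime can affect regeneration, but 250 mg/l is a routine dose for poplar, and both segment types receive it. A shared penalty would lower both yields without changing their order. To create the whole difference, it would have to remove about two-thirds of the lower segments' yield while sparing the upper ones, which is unlikely.

Residual bacteria can also give a GUS signal if the gene lacks an intron. However, staining within the leaves of kanamycin-selected shoots is hard to explain that way, and false positives would have to strongly favour upper segments to produce a consistent 20-point gap.

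The supported conclusion is that upper segments yield GUS-positive shoots about three times as often under this protocol, so they are the ones to use. The trial does not separate better DNA delivery from better regeneration, and lines kept for later work will need the usual confirmation of integration, but neither point changes the choice.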